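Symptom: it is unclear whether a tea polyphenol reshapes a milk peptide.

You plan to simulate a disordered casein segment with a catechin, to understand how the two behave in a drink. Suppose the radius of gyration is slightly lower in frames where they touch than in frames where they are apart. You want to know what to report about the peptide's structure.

Possible cause: the reference is shifted. In simulations of a disordered androgen receptor fragment, unbound frames are more expanded than a ligand-free run, giving apparent compaction. For casein, do not presume the baselines either match or differ.

Action: simulate the peptide alone with the same protocol and similar length. Compare bound, unbound and ligand-free sizes with blocking errors. Map size against helicity too, since an unchanged mean can hide extra compact helical states. Report both baselines, and state the catechin's effect as the change in size and compact helical population relative to the peptide alone.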